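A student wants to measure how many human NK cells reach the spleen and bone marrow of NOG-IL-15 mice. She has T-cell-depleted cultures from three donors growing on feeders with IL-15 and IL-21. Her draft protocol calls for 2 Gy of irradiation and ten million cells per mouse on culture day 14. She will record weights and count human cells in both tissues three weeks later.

**1. The usual approach is to supply cytokines until harvest. What is its flaw?**

The cells arrive activated and can cause weight loss within 24–48 hours, drastic enough with some donors to remove mice from the study. Irradiation worsens this. T-cell depletion addresses later graft-versus-host disease and cannot be relied on here.

**2. What should she change?**

Above all, she should wash all cultures on day 12 and reseed them without any cytokines, including IL-15, growing spare cells beforehand. At harvest, she should recount viable cells and confirm that CD69 is lower than in an unrested aliquot. Her 2 Gy is probably excessive for this strain, so she should start at 0.9 Gy on day 10.

**3. What must she verify herself?**

Evidence is thin and laboratories disagree, so she should pilot each donor beside irradiation-only controls, weighing daily. If cell-related losses persist, she can rest towards four days while viability holds. Blood and spleen engraftment should be preserved, but effects on marrow homing are unestablished, so she needs a closely monitored unrested comparison.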